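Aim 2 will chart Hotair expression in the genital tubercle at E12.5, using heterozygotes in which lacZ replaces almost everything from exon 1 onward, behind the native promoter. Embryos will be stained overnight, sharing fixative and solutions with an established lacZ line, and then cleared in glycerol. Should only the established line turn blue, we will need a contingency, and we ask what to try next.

Review: Most people would first blame the fixative or substrate, but blue embryos from the same solutions would answer that worry.

I would look instead at how much native sequence was sacrificed to install the readout. A gene's output can depend on elements well past its start site, and whatever replaces the gene may need them too. In your animals, the candidates lie in the first exon and intron, though their role remains untested. A blank tubercle could therefore be a false negative, and months of adjusting the stain would recover nothing.

At Hotair, thorough ablation and faithful reporting conflict. The near-complete replacement produces the homozygous tail phenotype but does not report, whereas a 0.43 kb replacement starting in exon 2 stains the tubercle and tail bud. You should expect to need your contingency.

Make it in situ hybridization on E12.5 wild types. If the RNA is there, attribute the blank to the allele, and complete the chart with the probe or an exon 2 reporter. Try other ages only if the RNA is also absent, and keep your present mice for the loss-of-function work.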